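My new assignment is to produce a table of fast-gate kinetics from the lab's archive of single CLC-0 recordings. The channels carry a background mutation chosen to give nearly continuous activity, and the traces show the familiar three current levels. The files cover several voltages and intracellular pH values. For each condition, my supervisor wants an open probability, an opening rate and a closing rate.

Nearly continuous activity does not prove that the slow gate stays open, so I should look up the mutation. At −60 mV and pH 7.4, C212S is quite clean, whereas Y512A inactivates often, sometimes for less than 200 ms. Both inactivate more at pH 5. Evidence for that comparison is limited to one voltage, so I will inspect our own traces at 5 Hz.

Brief slow closures hide among fast ones and make pores seem reluctant to open. For each condition, I will idealize at 100 Hz and take τ₀ from the initial straight part of the semilogarithmic cumulative zero-current dwell plot. Every zero-current event beyond 5τ₀ must go, together with its time and its two transitions.

The surviving level times T and transition counts N give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), an opening rate of (N₀₁ + N₁₂)/(2T₀ + T₁) and a closing rate of (N₂₁ + N₁₀)/(2T₂ + T₁). My table will also show the time excluded and the effect of moving the cutoff between 4τ₀ and 10τ₀.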